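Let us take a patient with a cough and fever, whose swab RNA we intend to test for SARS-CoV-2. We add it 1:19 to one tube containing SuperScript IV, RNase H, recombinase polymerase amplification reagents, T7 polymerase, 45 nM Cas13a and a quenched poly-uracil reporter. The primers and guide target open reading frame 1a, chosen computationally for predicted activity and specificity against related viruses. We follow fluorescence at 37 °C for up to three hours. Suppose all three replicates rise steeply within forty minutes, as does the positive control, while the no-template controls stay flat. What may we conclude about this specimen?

Let's imagine that we call this positive and turn out to be wrong, then ask what our controls could have missed.

We might have detected another coronavirus, which a no-template control would never reveal. For that to happen, both primers must amplify its RNA, and the resulting transcript must also match the Cas13a guide well enough to activate it. Recombinase amplification does tolerate some mismatches, and our specificity is only predicted. But the seasonal coronaviruses differ extensively from SARS-CoV-2 in ORF1a, and we chose these sequences to exploit such differences. We would need a near match at all three sites to get a steep, early rise, so this is very unlikely.

Could something in the specimen cut the reporter directly? An RNase would do so, and the blanks would stay flat because they contain no specimen. But we are adding extracted RNA, diluted twentyfold, so little nuclease should remain. We would also expect it to produce a rise from the outset, whereas amplification gives a lag followed by acceleration. Enough carryover to imitate the positive control is improbable.

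Finally, we could have contaminated the specimen before splitting it into replicates. Flat no-template controls argue against contaminated reagents or widespread amplicon, although they cannot see an isolated event during extraction. That remains possible with any amplification test, but nothing here points to it, and infection is a much likelier explanation in someone with cough and fever.

So we conclude that the specimen is positive for SARS-CoV-2 RNA, consistent with COVID-19 in this patient. We don't need the rest of the three hours to make that call. The curves don't give us a reliable viral load or establish infectiousness, and they don't exclude a co-infection.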